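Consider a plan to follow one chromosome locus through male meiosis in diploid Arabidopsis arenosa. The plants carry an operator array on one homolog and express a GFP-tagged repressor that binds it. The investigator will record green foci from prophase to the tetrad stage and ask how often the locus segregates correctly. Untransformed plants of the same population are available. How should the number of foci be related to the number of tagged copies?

The usual approach equates each focus with a tagged locus, which assumes that the cell contributes no foci itself. In Arabidopsis thaliana that assumption fails. Male meiocytes, tetrad spores and young microspores typically have one autofluorescent dot, lost at the mid-uninucleate stage.

Let T be the number of separate tagged sites in a cell, M the number missed, and B the number of native dots. The observed count is

N = T − M + B.

An array on one homolog is replicated into two chromatids, so a normal tetrad has T values of 1, 1, 0 and 0. If A. arenosa contains the structure that glows in its relative, B will be about 1, giving 2, 2, 1 and 1. Should the tag also be too dim to detect, the result is 1, 1, 1 and 1. Both patterns misrepresent a normal meiosis.

Subtracting one leaves M undetermined, so N estimates T only where B is zero and M is small. For WOX2-driven CENH3-GFP in A. thaliana, late uninucleate spores come workably close, with somewhat low counts. Results vary from one laboratory to another, and a new species and reporter need their own test:

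1. Image untransformed plants from meiocytes to binucleate spores. This measures B at each stage.
2. Image normal tagged diploids with exactly the same settings, using z-stacks through whole cells.
3. Accept stages where untransformed cells lack dots, most tagged material matches expectation, and none exceeds it. Here that means two labeled spores per tetrad, or about half of free spores with one focus.
4. At an accepted stage, score three replicates of at least 100 cells, and confirm apparent losses independently.

Free spores can reveal the outcome of segregation but cannot show its course. Track the locus live only if the meiotic stages pass. Otherwise adjust the imaging and retest, and if they still fail, follow it by FISH on chromosome spreads.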